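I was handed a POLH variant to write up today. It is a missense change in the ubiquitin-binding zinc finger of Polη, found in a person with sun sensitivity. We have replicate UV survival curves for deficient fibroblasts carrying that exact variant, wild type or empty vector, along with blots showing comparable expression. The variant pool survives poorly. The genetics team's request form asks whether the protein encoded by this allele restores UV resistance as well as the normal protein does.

Do I need more constructs? I would if I were using this substitution to measure the importance of ubiquitin binding. A mutated finger can leave Polη scarce on chromatin and impair rescue more than deleting the domain does, so that question would call for a nuclear-targeted truncation alongside it.

But the form asks about the allele itself, and I have that very protein in the assay. Any extra harm from the altered finger is part of the effect I am supposed to report. A truncation would describe a protein that this allele does not encode. The ordinary comparison with wild type and vector is the right one.

I will fit each replicate curve, take the dose leaving 37% survival, and work out (wild type − variant)/(wild type − vector). I will report that fraction of rescue lost with its uncertainty and attach the expression blots. If the defect is consistent, my conclusion will be that this variant impairs UV rescue when expressed in fibroblasts, with no claim about the mechanism.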